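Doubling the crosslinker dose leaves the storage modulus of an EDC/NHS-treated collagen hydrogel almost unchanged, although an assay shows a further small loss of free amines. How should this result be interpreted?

Most likely the gel has reached a plateau in mechanically useful crosslinks. EDC/NHS only joins groups that are already very close, so extra reaction tends to occur within molecules or fibrils. That consumes amines but adds few of the connections between fibrils that govern small-strain stiffness. A small amine loss may also produce a modulus change below your replicate scatter.

I would check three things, in this order:

1. Confirm that the amine difference is real. Use at least three independent, thoroughly washed gels per dose, normalize to dry mass and include an untreated control.
2. Confirm the plateau with 0, 0.5, 1 and 2 times the original dose, holding pH and the EDC:NHS ratio constant. Measure within the linear range on rough plates, since slip can hide differences.
3. If treated gels are barely stiffer than untreated ones, check the reaction. Use fresh EDC in 50 mM MES at pH 5 to 6. For gels crosslinked by soaking, try a thinner sample to test for poor penetration.

If the plateau holds, keep the lower dose, and raise the collagen concentration or compress the gel if you need more stiffness. Equal modulus does not make the gels interchangeable, because extra crosslinking can slow degradation and consume carboxyl groups needed for cell attachment.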